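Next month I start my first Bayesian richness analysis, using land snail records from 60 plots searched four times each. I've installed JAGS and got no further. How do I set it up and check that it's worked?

I'd fit a multispecies occupancy model with data augmentation, run from R through jagsUI. Adapt the code in chapter 11 of Kéry and Royle's Applied Hierarchical Modeling in Ecology, volume 1.

1. Build a plot by species matrix counting how many of the four searches found each species. Use live snails only, since empty shells can outlast a population.
2. Append all-zero species to represent those you missed, starting with about twice as many as you observed.
3. Give each species an inclusion indicator, w ~ dbern(omega), each plot a presence state for that species, z ~ dbern(psi), and model the counts as y ~ dbin(w * z * p, 4). Total richness, N, is the sum of w. If weather varied much, keep searches separate and put moisture on detection.
4. Draw species' logit occupancy and detection from normal distributions. Use dnorm(0, 0.44) for their means, dnorm(0, 0.25) T(0,) for their standard deviations and dbeta(0.001, 1) for omega, since a uniform prior can inflate N. Remember that JAGS takes precision, which is one over the variance.
5. Initialise z, and w for observed species, at 1 to avoid "node inconsistent with parents" errors. Vary the other w values between chains so that stuck chains don't look precise. After a short test, run three chains of 30,000 iterations, discarding the first 10,000.
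6. Look for overlapping traces, R-hat below 1.05 and effective sample sizes above 400, running longer if needed. If almost no species were missed, w may mix very slowly, giving N a high or infinite R-hat even in long runs. In that case, check the community means and standard deviations separately, compare N's frequencies across chains and report any persistent sticking.
7. Check that the histogram of N fades out well below the ceiling, and add more empty species if it doesn't. Refit with different priors to see how much N depends on them. If many species were missed, N is often uncertain and inflated even when chains agree.
8. Simulate data from the fit and compare the numbers of species found in just one or two plots with your own, since rare species drive the estimate.

Before next month, practise on a simulated community of known size using simComm in AHMbook. For the real data, report the observed count, median and 95% interval, with Chao2 from iNEXT as a cross-check and fallback.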